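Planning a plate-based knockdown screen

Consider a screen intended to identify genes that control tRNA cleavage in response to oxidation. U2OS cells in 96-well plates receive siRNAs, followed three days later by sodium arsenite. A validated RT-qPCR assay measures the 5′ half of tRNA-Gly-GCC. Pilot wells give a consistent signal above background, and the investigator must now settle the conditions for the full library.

Every hit in this design is defined against arsenite, whose induction of halves resists the antioxidant N-acetylcysteine (NAC). However precise the PCR, the screen could therefore identify genes unrelated to oxidation.

It could also miss half of the mechanism. Abundance depends on RNases dissociating from RNH1 and on oxidative inactivation of RTCB, a ligase thought to mend nicked tRNAs. Arsenite produces dissociation alone. Hydrogen peroxide produces inactivation alone and leaves little to measure. Menadione produces both, and NAC prevents both.

The appropriate challenge is thus 100 µM menadione for two hours, with no benefit from added arsenite. Reserve wells on each plate for vehicle, 5 mM NAC, and menadione with NAC. Follow up hits by northern blotting for halves and for precursor tRNA-Tyr fragments, which reveal stalled RTCB.

Because agreement among laboratories is incomplete, establish in a pilot plate that the signal rises and that NAC returns it to baseline. Include a non-thiol antioxidant to distinguish protection against oxidation from direct reaction between NAC and menadione.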